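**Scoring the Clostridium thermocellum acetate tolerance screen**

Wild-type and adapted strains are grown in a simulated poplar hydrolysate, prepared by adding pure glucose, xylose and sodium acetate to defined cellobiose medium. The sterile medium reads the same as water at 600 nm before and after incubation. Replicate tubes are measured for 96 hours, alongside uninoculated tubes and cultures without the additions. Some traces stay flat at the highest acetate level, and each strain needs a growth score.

1. Subtract the co-incubated uninoculated tube's OD600 from each culture reading, as usual. This blank is sufficient because the medium has no measurable absorbance at 600 nm for cells to remove.
2. Proceed without preparing individual supernatant blanks. Those, or an independent biomass measurement, are needed in real, brown poplar hydrolysate, which wild-type and tolerant C. thermocellum can lighten enough to produce negative readings. There, fading can mask modest growth. The masking can never exceed the medium's own absorbance, which here is effectively zero.
3. Confirm that the cultures without additions grew. Otherwise, a flat trace could reflect a poor inoculum and say nothing about tolerance.
4. Subtract each tube's starting value from its later values, and score growth when the increase exceeds the variation among replicates. This keeps the inoculum and instrument noise from being counted as new cells.
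5. Record flat traces as "no growth detected within 96 hours." The time limit belongs in the result because an inhibited strain may begin growing after the screen has ended.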